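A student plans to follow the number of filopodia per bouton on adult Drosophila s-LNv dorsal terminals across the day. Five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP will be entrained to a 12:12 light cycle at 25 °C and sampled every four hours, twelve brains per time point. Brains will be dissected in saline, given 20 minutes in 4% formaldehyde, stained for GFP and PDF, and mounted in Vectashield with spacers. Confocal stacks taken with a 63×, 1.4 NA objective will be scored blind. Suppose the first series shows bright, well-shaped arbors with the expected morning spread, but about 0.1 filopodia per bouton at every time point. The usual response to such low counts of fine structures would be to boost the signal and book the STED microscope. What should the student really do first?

Start with whether your confocal could be missing filopodia that are there. Typical ones are 100 to 200 nm wide and a micron or more long, against a lateral resolution of roughly 200 to 250 nm. Being thin blurs their width but does not hide their length. STED would help with stubs and crowded protrusions, but for the true count to be even one per bouton, nine in ten would have to be hidden that way.

Could they be too dim? Membrane signal per unit length scales roughly with diameter, so an assumed 150 nm tube gives about a tenth of the signal of a 1.5 µm bouton. With bright, antibody-amplified arbors, that should usually be detectable. Sampling is not the obvious limit either. Assuming 50 boutons per brain, you have about 60 filopodia per time point, enough to reveal a severalfold rhythm. The morning spread also argues against failed entrainment.

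What those estimates leave out is whether the filopodia survive to reach the slide. Fine actin protrusions can retract in seconds to minutes, while dissection takes minutes and formaldehyde crosslinks over minutes or longer. Permeabilisation and mounting can damage them further. Nothing you have observed excludes a large loss, because thick branches and boutons can keep their shape while thin protrusions collapse. That could flatten every time point to the same floor, and neither more signal nor STED would recover them. It remains only a risk, since mature terminals may really carry few filopodia, and the fixed series cannot distinguish these explanations.

Your mCD8::GFP is visible without staining, so the comparison costs only a day or two. I am confident it is the right first step, though much less sure which way it will fall. Have the student image a few freshly dissected, unfixed brains in saline at one morning and one evening time, then put those same brains through the existing protocol and recount the same terminals. If filopodia seen live disappear, the preparation needs changing or the series should be done live. If both counts stay near 0.1, fixation is unlikely to be the explanation.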